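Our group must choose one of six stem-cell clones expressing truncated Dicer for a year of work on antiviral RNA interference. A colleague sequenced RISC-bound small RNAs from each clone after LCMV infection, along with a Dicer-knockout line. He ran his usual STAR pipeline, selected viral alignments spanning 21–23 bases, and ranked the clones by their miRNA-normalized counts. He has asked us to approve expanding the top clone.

Approval should wait, because the ranking may partly reflect viral transcription. LCMV produces plentiful small RNAs consisting of a non-templated 5′ G followed by terminal sequence. They appear to need little or no Dicer and still copurify with RISC. The main form is 20 nt, with longer forms reaching siRNA size. Selecting by aligned span hides their identity and assigns every clipped read the wrong length.

The ranking should be rebuilt this way.

1. Map 18–32-nt reads to host and virus together, with intact segment ends. Set STAR to local alignment, at least 16 matched bases, a mismatch fraction no higher than 0.1, no splicing, and zero for the length-scaled score and match thresholds. The termini resemble one another, so retain multimappers and count each once.
2. Allow up to three soft-clipped bases and count them toward length.
3. Tabulate the commonest viral reads by position, strand, length and extra bases.
4. Flag those starting at any of the four termini with the added G. Look for a trailing C in reverse-strand records, and check whether the reference already carries the base.
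5. Keep all other terminal reads. Cutting out the ends would remove many of the likely siRNAs on which the choice depends.
6. Score each clone as 1,000,000 × unflagged 21–23-nt viral reads on both strands ÷ host miRNA reads. Rank again with flagged reads included.
7. Seek a peak near 22 nt on each strand. Tally 5′ positions modulo 22 by strand, across each segment and within the terminal 100 nt, where phasing is less diluted. Make sure no single sequence explains the leading register.

Favor a clone whose unflagged signal passes these checks and clearly exceeds the knockout's. The filter is an inferred safeguard and may remove real products. If the two rankings disagree, see whether the flagged 21–23-nt reads persist in the knockout before committing.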